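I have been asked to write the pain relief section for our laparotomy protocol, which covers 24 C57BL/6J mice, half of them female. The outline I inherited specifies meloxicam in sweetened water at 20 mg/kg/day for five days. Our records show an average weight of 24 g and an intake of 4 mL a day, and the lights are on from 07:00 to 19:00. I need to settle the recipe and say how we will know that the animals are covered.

The arithmetic gives 20 × 0.024 ÷ 4 = 0.12 mg/mL, but that only sets a daily total, and weighing bottles only confirms it. My mice will drink mostly at night. Without further intake, the fraction of drug remaining is 0.5^(hours ÷ half-life). Meloxicam's half-life in mice is about 2.3 hours, so about 16% of the 07:00 level would remain at 13:00 and 3% at 19:00. I should expect afternoons below the estimated therapeutic range of 390–911 ng/mL.

Worse, five days at this dose can inflame the stomach and intestine and cause marked weight loss or peritonitis, with females at greater risk of illness. Sweetener, fresh bottles and an early start cannot fill the gap, and more drug risks more injury. I am dropping this regimen and taking the following plan to our veterinarian.

1. I will propose carprofen, which has better evidence of stable levels in drinking-water use, and confirm that it relieves laparotomy pain. Surgery and early recovery will get their own cover.
2. I will keep meloxicam for brief use only. One 5 mg/kg subcutaneous injection holds estimated therapeutic levels for about six hours, so dosing every 12–24 hours leaves gaps, while frequent repeats risk toxicity.
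3. If our final regimen is untested, I will sample plasma from both sexes at 07:00 and 19:00, early and late in treatment. Morning samples alone would hide the trough.
4. I will request stomach and small-intestine histology from several sites, since lesions are patchy and can occur in mice that look well.
5. I will run our pain measures in treated, unoperated mice. Meloxicam itself may weaken grip, reduce running and raise temperature, so its replacement needs checking too. Normal nests and grimace scores will not establish safety.

The therapeutic range comes from dogs and cats, and tissue effects may outlast plasma levels, so daytime pain is plausible but unproven. The gut risk is reason enough to change.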